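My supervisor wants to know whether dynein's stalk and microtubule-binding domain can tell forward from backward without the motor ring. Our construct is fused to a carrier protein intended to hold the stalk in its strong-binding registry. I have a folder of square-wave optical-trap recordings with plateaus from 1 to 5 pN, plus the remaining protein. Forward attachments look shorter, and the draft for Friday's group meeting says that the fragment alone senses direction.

A lifetime recorded at a plateau belongs to a bond that has already been through the rise in force. With a square wave, that rise can reach tens of thousands of piconewtons per second, and it may change how the bond breaks. Forward release can look faster after jumps even when slow pulling shows no preference. Neither extra events nor a cutoff for early releases would undo that, so the claim must wait for ramps.

1. I'll use the remaining protein, fix the trap at 0.06 pN/nm, and sweep the stage both ways along the microtubule at 90 nm/s, giving a nominal 5.4 pN/s.

2. I'll count only binding that starts unloaded. If the bead catches again before reaching the trap center, that event goes out.

3. I'll get r(F), the true loading rate, from line fits over the 200 ms preceding each break, because compliance lowers it by a force-dependent amount.

4. I'll convert each direction's ruptures into release rates using k(F) = r(F)p(F)/S(F). Here p is the probability density of breaking forces, and S is the share still attached at F.

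5. I'll bootstrap the uncertainties and test forward against backward forces with Kolmogorov–Smirnov.

6. I'll run the complete motor domain without nucleotide as a positive control, expecting clearly higher backward forces. Unloaded fluorescence lifetimes will provide a check on the low-force rates, though vertical force may make trapped attachments briefer.

7. I'll verify the registry by cross-linking the stalk helices and comparing with a similarly cross-linked motor domain. The fusion alone may not hold the strong state, and locking it can change both grip and asymmetry.

8. Most importantly, I'll plot ramp and jump rates together, forward with forward and backward with backward. If they match, the jumps are usable. If they don't, the slide will say that the asymmetry is protocol dependent.

The spike remains a proposed explanation with no established safe threshold, so I would follow any mismatch by varying the jump's rise time.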